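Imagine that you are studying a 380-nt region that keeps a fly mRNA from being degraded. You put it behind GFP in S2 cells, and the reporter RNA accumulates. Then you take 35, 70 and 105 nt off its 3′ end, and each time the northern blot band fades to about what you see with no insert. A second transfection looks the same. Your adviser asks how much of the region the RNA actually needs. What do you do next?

Cut deeper, far enough to remove the whole structure that you have been cutting into. It is tempting to call that end essential, but every cut also leaves a remnant and makes a new junction. Half of a dispensable hairpin may pair with the core and disable it. All three constructs could have that problem, and another transfection would faithfully reproduce it. Remove the rest of the hairpin, and activity may come back.

To place the cuts, predict or probe the secondary structure. Spread endpoints across the region, and put several, 5–10 nt apart, just past the inner edge of each domain. Simply landing outside a stem is no guarantee. If you don't trust the structure, begin with a cut every 20–25 nt.

Now subtract the no-insert signal from each construct's signal, and divide by full length minus no insert. Let the scatter of your controls set the cutoff. A working construct tells you that the missing piece was unnecessary in that context. A dead one leaves the question open.

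Your provisional boundary is therefore the shortest construct that works reproducibly, ideally with working neighbors, however many longer ones failed. You stop when further cuts stay dead, including one that removes the next complete domain.

Treat the 5′ end likewise, then combine the trims, because either end might have been covering for the other. Check the mechanism too. Inhibiting the relevant decay pathway should raise the unprotected reporter and leave your protected one unchanged.

Only now should you mutate the core. Compare each internal deletion with a scrambled replacement of equal length, and with the length restored at either end. Rescue suggests a length or spacing requirement. Finally, try both core and full region at another position, since a relocated core may need its flanks.

The evidence for such recovery is slim, and we don't know how often it happens. Misfolding is plausible, but so are junction and spacing effects. Your deeper cuts are the check. If they never restore activity, the conventional boundary stands.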